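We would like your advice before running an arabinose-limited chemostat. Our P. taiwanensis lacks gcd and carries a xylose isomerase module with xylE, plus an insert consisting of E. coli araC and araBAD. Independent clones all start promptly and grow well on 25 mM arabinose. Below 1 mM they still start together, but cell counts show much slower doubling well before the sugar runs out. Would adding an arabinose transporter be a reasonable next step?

Yes, go ahead and test one. The time to hold back is when a transplanted pathway gives long, erratic lags, because mutants may be escaping a harmful component. In this background, E. coli araE can cause that even as a single copy with its native promoter. Your insert has no araE, and your clones start together. Slowing only when sugar is scarce fits ordinary uptake limitation.

Build separate variants with araE under a few graded, weak promoters, keeping the present strain as the control. Grow independent clones of each at your intended low concentration, at 25 mM, and on glucose. Fit the slope of ln(cell count) against time during exponential growth, and note the lag separately. Choose the weakest expression that improves the low-sugar rate without delaying growth at the higher concentration. Glucose alone will not tell you whether the transporter is tolerated.

Experience with added transport varies among labs, and a benefit from weak AraE is not established in this host. Let that comparison decide which strain goes into the chemostat.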